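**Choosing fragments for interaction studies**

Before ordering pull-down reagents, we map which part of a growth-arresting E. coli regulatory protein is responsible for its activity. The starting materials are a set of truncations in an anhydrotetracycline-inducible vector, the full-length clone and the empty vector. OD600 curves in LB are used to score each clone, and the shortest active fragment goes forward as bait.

1. Grow three cultures per plasmid to OD600 0.5 before inducing. Induction at inoculation can inhibit through the vector itself, despite sparing plasmid-free cells, so active fragments may resemble the control and be discarded.
2. Halve each culture, adding 0.2 µg/mL inducer or solvent, to give each its own reference.
3. Require overlapping empty-vector curves, because this density is only a starting point. Otherwise, delay or reduce induction and recheck expression.
4. Choose the shortest fragment that reproducibly loses more doublings in two hours than the empty vector, since that excess reflects the insert.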